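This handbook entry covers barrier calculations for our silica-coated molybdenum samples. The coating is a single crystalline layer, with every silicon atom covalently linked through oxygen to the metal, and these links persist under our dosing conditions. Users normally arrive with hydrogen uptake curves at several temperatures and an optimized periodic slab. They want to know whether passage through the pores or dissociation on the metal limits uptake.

Use one ordinary series of relaxed calculations, starting from the bonded structure. Paired calculations with a sliding film and a laterally pinned film are needed when a weakly held sheet has an unknown position during reaction. Here covalent links establish that position, so a second series would answer no open question.

1. Relax the film, adsorbates and upper molybdenum layers, holding the bottom layers fixed. The bonds keep the film in place while letting the pores flex.
2. Build the intermediates at the coverage where each step occurs, because neighboring adsorbates change barriers.
3. Run nudged elastic bands for pore passage and dissociation. Endpoint energies alone would miss a bottleneck within the pore.
4. Convert free energy barriers with k = (k_BT/h) exp(−ΔG‡/k_BT), adding pressure and site area factors so that gas supply is represented correctly.
5. Solve a single kinetic model and scale each step's forward and reverse constants together. This finds the controlling step without altering equilibrium.
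6. Compare the prediction with the uptake curves, since absolute DFT rates are uncertain.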